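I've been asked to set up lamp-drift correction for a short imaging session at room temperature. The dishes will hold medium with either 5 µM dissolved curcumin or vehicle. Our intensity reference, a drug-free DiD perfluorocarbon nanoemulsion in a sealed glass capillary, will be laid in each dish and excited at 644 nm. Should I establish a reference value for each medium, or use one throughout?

A treatment turns up beside a reporter that I need to stay constant. If it changed that reporter's output, I would blame the lamp and miscorrect every treated image. This pairing is a known offender, too. Loaded into the same droplets, curcumin lowers DiD fluorescence, though not appreciably DiR's, and the spectra give no warning. That is why co-loaded emulsions need comparing with matched drug-free ones.

The mechanism is unknown, but the effect belongs to drug and dye mixed in one formulation. Mine have a glass wall between them. Curcumin can't enter the oil, so it could only interfere by intercepting light, and a dilute compound absorbing near 425 nm won't do that at 644 or 665 nm. Here spectral separation really is enough. I'll use one reference value throughout.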